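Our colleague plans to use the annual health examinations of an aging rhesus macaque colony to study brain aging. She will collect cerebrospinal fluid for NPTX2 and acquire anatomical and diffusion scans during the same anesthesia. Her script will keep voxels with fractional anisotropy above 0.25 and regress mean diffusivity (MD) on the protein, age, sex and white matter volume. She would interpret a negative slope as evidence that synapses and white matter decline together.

The plan needs one more model before it can support that reading. In middle-aged and older humans without dementia, the NPTX2–MD association weakens, usually to nonsignificance, when ventricular volume is included. Neither her voxel cutoff nor white matter volume reveals the dependence there. It is not established in macaques, but her anatomical scans let her check.

She should segment the ventricles and intracranial space, regress ventricular volume on intracranial volume, and standardize the residuals. She should then fit each region with and without that variable, using exactly the same animals, and report both NPTX2 slopes with confidence intervals. If the first slope is clear, one minus the ratio of adjusted to unadjusted slope gives the attenuation.

With a small colony, coefficient size matters especially. A nearly unchanged slope whose interval spans zero indicates imprecision. A reduced slope whose interval spans zero cannot be disentangled from ventricular enlargement, though that does not make it an artifact. An interval clear of zero supports a remaining association.

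I recommend approval with the paired models written into the protocol.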